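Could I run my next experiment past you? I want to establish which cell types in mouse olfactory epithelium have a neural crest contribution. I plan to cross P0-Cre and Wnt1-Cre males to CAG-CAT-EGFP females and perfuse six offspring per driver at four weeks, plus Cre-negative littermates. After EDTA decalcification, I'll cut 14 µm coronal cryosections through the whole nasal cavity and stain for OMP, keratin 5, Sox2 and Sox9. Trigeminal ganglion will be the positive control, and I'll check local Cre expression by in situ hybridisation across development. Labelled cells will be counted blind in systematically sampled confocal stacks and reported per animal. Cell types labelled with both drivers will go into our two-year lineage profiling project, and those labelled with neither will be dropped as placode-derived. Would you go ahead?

A lineage label appears only when Cre has acted in an ancestor and the reporter is still expressed in the descendant, so positive and negative results need separate scrutiny.

False positives could arise because neither driver is perfectly restricted to neural crest. Cre expressed within the placode or epithelium would mimic crest ancestry. However, requiring agreement between two drivers and checking Cre transcripts across development addresses this reasonably well for choosing cells to profile. Crest-derived ensheathing cells lying just beneath the basal layer could also be mistaken for epithelial cells, but confocal stacks with keratin 5 should resolve that boundary. Decalcification is a minor concern, since EDTA generally preserves EGFP and these antigens in fixed tissue, and Cre-negative littermates will reveal autofluorescence.

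The negative results are less well protected. CAG-CAT-EGFP is a randomly integrated transgene, and its promoter is not necessarily active in every differentiated cell type. Mature olfactory neurons, sustentacular cells or gland cells could carry the recombined allele yet make too little EGFP to detect, although findings on such missed labelling in this tissue are mixed across labs. Both crosses use the same reporter, so they would share that blind spot and appear to confirm each other. A bright trigeminal ganglion shows only that the reporter works in that ganglion, while the in situ hybridisation examines Cre rather than the reporter. Nothing in the design shows that an unlabelled epithelial population could ever have turned green, yet that result would exclude it from two years of work.

The experiment should go ahead with one addition. Cross the same reporter to a germline Cre deleter, and process fully recombined animals identically at four weeks, scoring EGFP in each cell type. Drop a population as probably placode-derived only if it is almost uniformly labelled in this control and unlabelled with both crest drivers; otherwise its origin remains unresolved. Whether the reporter is actually silent in any of these cells is uncertain, but it is quite clear that the present controls would miss that risk.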